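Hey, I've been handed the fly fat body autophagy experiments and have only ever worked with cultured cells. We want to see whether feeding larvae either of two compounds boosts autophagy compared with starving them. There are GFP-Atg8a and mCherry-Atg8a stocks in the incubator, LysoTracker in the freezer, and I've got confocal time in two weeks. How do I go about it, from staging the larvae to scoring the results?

I'd use mCherry-Atg8a as the main readout, since it survives in acidic autolysosomes, where GFP is quenched. Check the genotypes today: UAS lines need a fat body driver such as Cg-Gal4, and collecting virgins and crossing will use much of your fortnight.

Collect eggs for four hours and rear uncrowded at 25°C. Use feeding early third instars, treating and dissecting by about 90 hours after laying, because older larvae start developmental autophagy. Set up collections on successive days, including a practice batch.

Compare food plus vehicle, food plus each compound, and starvation for four hours on 20% sucrose in PBS. Pilot three doses for 6 to 24 hours, keeping DMSO matched and ideally at 0.5% or less, and dissect all groups at the same age. Add blue food dye and check the guts, since larvae that avoid a compound will starve and give you a false positive.

In PBS, tear off the rear end and turn each larva inside out. Fix for 20 minutes in 4% formaldehyde, wash, stain with DAPI, then tease off the fat body and mount it. For a second readout, stain unfixed tissue in about 100 nM to 1 µM LysoTracker for two to five minutes, rinse and image immediately. Red LysoTracker overlaps with mCherry, so use the GFP stock for that. It also makes a good fallback if your cross is late.

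Image at 40x or 63x with identical settings, chosen on the starved control. Aim for about ten larvae per condition from each of three independent collections. Score puncta number and area per cell area blind in Fiji, averaging per larva rather than treating cells as replicates. Fed tissue should look mostly diffuse and starved tissue strongly punctate.

More puncta can also mean blocked degradation, so confirm any hit with a Ref(2)P (fly p62) blot or tandem GFP-mCherry-Atg8a. Falling Ref(2)P or more red-only puncta supports increased flux.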